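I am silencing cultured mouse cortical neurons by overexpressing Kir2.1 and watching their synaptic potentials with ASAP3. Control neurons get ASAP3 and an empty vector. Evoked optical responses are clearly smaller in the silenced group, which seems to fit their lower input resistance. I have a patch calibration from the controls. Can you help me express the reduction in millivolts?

Hold off on using the control curve. Kir2.1 can cut ASAP3's response by about half and push its midpoint positive, so some of your reduction may be lost sensitivity. This is known from overexpression in cell lines, so check it in your neurons.

1. Block spikes and synaptic input, clamp both groups from −120 to +80 mV as far as voltage control allows, and image the soma.
2. Normalize to −120 mV. Calculate ΔF = F(−120) − F(+80) and loss = 1 − ΔF(Kir2.1)/ΔF(control), and compare the midpoints.
3. Plot ΔF against current density at −120 mV. Smaller responses at larger currents suggest interference, in which case one correction factor will not suit every neuron.
4. Include nonconducting Kir2.1-V302M. A loss that persists cannot be blamed on Kir2.1 current spoiling the clamp, and series-resistance correction will not remove it.
5. Convert to millivolts only with curves from neurons matched for Kir2.1 expression, excluding nearly flat curves.

For future cultures, try Kir2.2, repeat these checks, and confirm that it silences the neurons adequately.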